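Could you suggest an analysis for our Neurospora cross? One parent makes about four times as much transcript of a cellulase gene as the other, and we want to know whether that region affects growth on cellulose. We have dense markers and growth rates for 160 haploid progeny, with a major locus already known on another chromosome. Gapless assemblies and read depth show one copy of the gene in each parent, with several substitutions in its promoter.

Use a standard linkage scan. Flanking markers can miss a dosage effect when a tandem array changes size between parent and offspring, but your parents each have one copy, and nearby markers will track their promoter substitutions well.

Fit growth against each marker with the major locus as a covariate, set the genome-wide threshold by permutation, and report the effect and confidence interval at the cellulase gene. You do not need progeny copy counts. A peak would implicate the region, while a narrow interval around zero would support little average effect.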